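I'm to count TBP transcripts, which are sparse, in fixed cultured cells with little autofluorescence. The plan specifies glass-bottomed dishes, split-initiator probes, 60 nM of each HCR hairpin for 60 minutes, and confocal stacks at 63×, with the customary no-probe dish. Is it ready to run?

The obvious worry is that spots will merge, but a sparse transcript should leave them well apart.

I also notice an amplifier supplied in excess, with every dot to be counted. Given long enough, such a reagent can build signal where there is no target. That is the concern in paraffin tissue, where autofluorescence calls for overnight amplification, and 60 nM hairpins can then add false counts, probably by sticking or starting chains unaided. There I would try 6 nM.

But this reaction stops after an hour, and these dim cells give me no reason to extend it. Using 60 nM for 45 to 90 minutes is conventional digital HCR, meant for exactly this job, whereas the dilute overnight version isn't validated for molecule counts. I'll run the plan as written.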